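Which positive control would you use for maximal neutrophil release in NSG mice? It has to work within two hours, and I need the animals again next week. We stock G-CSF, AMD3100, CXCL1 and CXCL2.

I'd use AMD3100 plus CXCL2, since blocking CXCR4 retention while stimulating CXCR2 releases more than either alone. Give AMD3100 at 5 mg/kg subcutaneously, then about 1 to 2 µg CXCL2 in 100 µl intravenously 45 to 60 minutes later. Bleed 15 to 30 minutes after that, piloting the timing in two or three NSGs.

- CXCL1 is a good substitute if it's already validated in your hands. Keep the gap, since simultaneous AMD3100 and intravenous CXCL1 can kill mice. That may not hold in every lab or for CXCL2, so check for distress in your pilot.
- AMD3100 alone, read at one hour, avoids the tail vein but gives a smaller response.
- G-CSF peaks too late for your window.

Counts should settle within a day or two, so reuse next week is fine. Keep bleeds to 20 to 30 µl and report absolute counts, because neutrophil percentages are already high in NSGs.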